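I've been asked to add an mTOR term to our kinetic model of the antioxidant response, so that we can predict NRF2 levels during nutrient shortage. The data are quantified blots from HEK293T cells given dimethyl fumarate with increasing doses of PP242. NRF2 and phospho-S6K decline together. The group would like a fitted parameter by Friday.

Ordinarily I'd make NRF2 synthesis depend on mTORC1 activity and fit the curve, but that could build a PP242 side effect into every prediction. Short-lived as NRF2 is, its induction in these cells can withstand starvation, rapamycin and Torin1. Labs disagree, so I'll request all three alongside PP242 and vehicle, with and without fumarate, matching Torin1 to PP242 on phospho-S6K and phospho-4E-BP1. If only PP242 reduces induction, it is probably acting off-target and I'll omit the term. If Torin1 does too, the term stays provisional pending genetic confirmation.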